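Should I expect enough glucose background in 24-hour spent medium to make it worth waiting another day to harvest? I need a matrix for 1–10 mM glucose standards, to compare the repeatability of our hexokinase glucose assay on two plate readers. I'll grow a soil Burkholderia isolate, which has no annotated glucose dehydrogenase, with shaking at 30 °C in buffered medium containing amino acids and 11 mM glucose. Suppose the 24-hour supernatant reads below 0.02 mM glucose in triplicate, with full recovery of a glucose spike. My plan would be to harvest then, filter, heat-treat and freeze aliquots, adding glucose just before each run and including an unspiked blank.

A background below 0.02 mM is less than 2% of your lowest standard and 0.2% of your highest. It would also be the same in every aliquot on both readers, and the unspiked blank accounts for it. Further depletion therefore has almost nothing to offer a repeatability comparison. Losing 11 mM glucose in a day is plausible for a shaken bacterial culture, and full spike recovery argues against a falsely low reading caused by assay inhibition.

The missing annotation doesn't prove that this isolate cannot oxidise glucose, and some Burkholderia convert it to gluconate or 2-ketogluconate outside the cytoplasm. Some of the carbon could thus remain in the medium. That would matter if you were measuring carbon uptake or needed a carbon-free matrix, but these acids are not read as glucose by the hexokinase assay. The recovered spike also shows that whatever has accumulated, including any acid, leaves the assay working.

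The remaining concern is whether the matrix could change the standards after preparation. Filtering removes cells, heating should inactivate most residual enzymes, and adding glucose just before each run leaves little time for any surviving activity to consume it. If heating released a little glucose or changed the absorbance at 340 nm, your blank would show that. Frozen aliquots from one harvest give both readers the same material, whereas another day of culture could add lysis products and polysaccharide that make it harder to filter and pipette.

Given those readings, harvest at 24 hours and proceed as planned.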